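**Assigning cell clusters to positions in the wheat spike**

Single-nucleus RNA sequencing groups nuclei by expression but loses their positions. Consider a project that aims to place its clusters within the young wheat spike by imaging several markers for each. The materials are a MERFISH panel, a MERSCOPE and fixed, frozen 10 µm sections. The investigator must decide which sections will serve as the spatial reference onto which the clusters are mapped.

Reference sections are chosen after imaging, from their transcript data. Screening them beforehand for transparency, as is customary with animal tissue, would discard the material on which the map depends. Young wheat spike sections can be seen after days of clearing, yet they give few false detections and broadly the expected expression patterns.

A serviceable preparation begins with surplus sections. Autofluorescence is viewed in the DAPI channel before and after 3–8 hours of photobleaching in 70% ethanol, at constant settings. Following hybridization and gel embedding, slides spend one day in clearing buffer with proteinase K at 47 °C, then one to four days in enzyme-free buffer at 37 °C. Background is examined again on the day of the run, with a further 3 hours of bleaching if it is still high. DAPI and PolyT are applied, and nuclear staining is confirmed.

These inspections do not measure RNA integrity, and replicate sections differ in how many transcripts they capture. Image the surplus along with the rest, therefore, and assign each cluster to the region where its markers coincide in the sections with good capture.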